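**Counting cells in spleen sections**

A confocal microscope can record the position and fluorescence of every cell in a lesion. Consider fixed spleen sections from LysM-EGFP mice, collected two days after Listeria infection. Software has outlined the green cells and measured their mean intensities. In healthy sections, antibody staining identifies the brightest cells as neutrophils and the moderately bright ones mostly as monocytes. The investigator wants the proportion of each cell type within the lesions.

Brightness identifies a cell type only under conditions where independent markers have confirmed the separation. In established splenic Listeria infection, expect neutrophil and inflammatory monocyte intensities to overlap largely, so a healthy cutoff gives misleading proportions. Because the evidence is limited, check your own tissue. Stain healthy and infected sections for CD11b, Ly6G and Ly6C, and image them identically. Among CD11b-positive cells, count Ly6G-positive neutrophils and Ly6G-negative, Ly6C-high monocytes, then overlay their EGFP distributions. Wherever these overlap substantially, take proportions from the antibodies and report unstained green cells together as myelomonocytic cells.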